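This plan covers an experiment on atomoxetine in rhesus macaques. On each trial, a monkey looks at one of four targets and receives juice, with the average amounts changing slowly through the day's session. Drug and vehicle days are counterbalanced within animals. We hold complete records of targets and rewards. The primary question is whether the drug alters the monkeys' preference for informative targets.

The conventional analysis controls for repetition with a bonus on the last target, which lets longer perseveration pass as uncertainty avoidance. A drug-induced loss of perseveration could then conceal reduced exploration.

We will therefore model the full choice history. Each target's trace will begin the session at zero and follow H_i ← H_i + α(1[i selected] − H_i) after every trial. Choice probabilities will be proportional to exp[β(μ_i + φU_i + ρH_i)], using pre-choice values. Here μ is Kalman-estimated juice, and U counts distinct other targets selected since target i, with unsampled targets scored 3.

Hierarchical drug effects will apply to β, φ, ρ and probit α, so that perseveration can change in both strength and memory. The group effect on φ is the primary outcome.

Within each condition, we will cross-validate trace versus last-target bonus, crossed with count versus Kalman uncertainty. The count can predict at least as well, but its advantage is unsettled. Because the trace's influence on drug estimates is also uncertain, we will report all four fits and test whether simulated shifts in ρ or α leak into φ.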